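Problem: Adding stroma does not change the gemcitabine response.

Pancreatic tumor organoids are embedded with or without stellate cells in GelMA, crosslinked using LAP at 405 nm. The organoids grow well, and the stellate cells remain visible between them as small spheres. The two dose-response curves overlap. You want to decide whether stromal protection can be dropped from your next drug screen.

First confirm with live/dead staining that the stroma in drug-free gels is alive. Light-activated LAP can kill stellate cells at exposures that organoids tolerate, so both curves may effectively describe monocultures.

If the stroma is dying, rebuild the co-culture. Pretreat just the stellate cells with 5 mM N-acetylcysteine in medium for two hours at 37 °C, rinse three times in PBS to preserve gelation, then harvest and embed immediately. This reduces losses without eliminating them. Verify living stellate networks by day 7, and repeat the drug curves before deciding.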